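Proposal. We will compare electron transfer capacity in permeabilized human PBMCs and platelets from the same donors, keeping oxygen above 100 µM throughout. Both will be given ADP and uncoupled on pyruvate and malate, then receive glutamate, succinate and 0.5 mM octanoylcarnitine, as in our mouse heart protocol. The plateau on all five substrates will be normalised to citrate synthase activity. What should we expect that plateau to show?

Review. Oxygen limitation late in a long run would be the customary objection, but the stated minimum answers it. What concerns me is that an all-inclusive recipe is moving to new material, along with the belief that its redundant ingredients are harmless. An ingredient that does nothing in one preparation may suppress activity in another, and the supposed maximum then partly measures sensitivity to the recipe.

Octanoylcarnitine fits that description. In uncoupled mouse heart it seems merely to add nothing. In human blood cells, 0.5 mM can bring flux down, both in PBMCs on NADH-linked substrates plus succinate and in platelets on NADH-linked substrates alone. Expect, therefore, that your plateau may fall short of capacity. Support for this is modest, with no mechanism or reliable size, so there is no basis for assuming that both cell types lose the same fraction. Unequal losses could create a difference between them or conceal one.

I recommend two chambers for each cell type. The capacity chamber should contain pyruvate, malate, glutamate and succinate but no octanoylcarnitine, and the uncoupler should be titrated again after succinate. Move the fatty acid measurement to a coupled chamber alongside it. There, establish a rate with ADP and 0.1 mM malate, and subtract it from the rate reached after octanoylcarnitine and cytochrome c. When a donor yields only enough cells for one chamber, protect your main endpoint by reading the uncoupled plateau on the four substrates and forgoing fatty acid oxidation.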